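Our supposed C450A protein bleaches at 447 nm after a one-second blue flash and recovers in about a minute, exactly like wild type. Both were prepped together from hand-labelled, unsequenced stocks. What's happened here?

Your supposed C450A is almost certainly wild-type protein. Bleaching at 447 nm with recovery in about a minute is the signature of the cysteine-flavin adduct, which needs Cys450. The mutant can be photoreduced, but that usually takes much more light and would be unlikely to match wild-type recovery.

A mislabelled stock or parental plasmid carried through the mutagenesis is likeliest. Next comes a tube mix-up during the prep, followed by a mixed stock or carryover on a shared column. Compare the fraction bleached at matched flavin absorbance: a full-sized response means essentially all wild type, while a smaller one with the same kinetics suggests a mixture.

Sequence both stocks across the whole insert, along with plasmid from the expression culture if you have any left. If the mutant stock reads as cysteine or mixed, streak it out and sequence a few colonies, then remake the mutation if none is right. If it reads cleanly as alanine, the error came later. Good intact mass data can confirm the protein's identity, as the mutant is 32 Da lighter.

Re-prep from a verified single colony using fresh resin, and repeat the flash test before freezing aliquots. Expect yellow, fluorescent protein with essentially no bleaching. Any earlier experiments using this batch as the negative control will need that control repeated.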